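A bacterial genomicist would naturally assume that a heterozygous call, reporting two alleles in an organism with one genome copy, is safe to delete. Yet the nanopore caller Clair3 gives some real mutations that label, for reasons still unknown. Deleting them distorts the distances between isolates.

Similarly, RNA libraries cut from a gel can contain unexpectedly short fragments, perhaps through diffusion. Their reads run into adapter and fail full-length alignment, so genes yielding short products are undercounted. Each requirement removes one kind of real observation, and collecting more data repeats the omission.

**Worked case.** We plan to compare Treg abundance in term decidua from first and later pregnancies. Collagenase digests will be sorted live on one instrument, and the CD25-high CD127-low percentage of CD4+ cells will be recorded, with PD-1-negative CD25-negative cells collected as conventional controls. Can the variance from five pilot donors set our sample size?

**Solution.** The calculation inherits whatever the gate omits. CD127-positive decidual Tregs resemble the mislabelled mutations and short fragments: they are real but ineligible. Abundance can therefore read low, and if the omitted share differs between groups, a larger study could confidently mistake a marker change for a change in numbers.

Laboratories disagree about this loss, so use the pilot to measure it. Add CD26, fix spare surface-stained aliquots, and stain for FOXP3 and Helios. Divide double-positive cells in each gate by all cells in that gate for purity, and by all double-positive CD4+ cells for recovery. If these support it, define Tregs as CD25-high CD26-low, retaining CD25/CD127 for blood. Widen the controls to CD25-low/intermediate, since PD-1-high FOXP3-negative cells are probably conventional effectors. Then calculate sample size from the validated gates.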